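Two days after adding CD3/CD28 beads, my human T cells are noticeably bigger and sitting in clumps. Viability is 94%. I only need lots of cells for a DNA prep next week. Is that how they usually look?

Yes, that's just how they should look. Activated T cells swell into blasts and cluster around the beads before they start dividing quickly, and 94% viability is healthy. Don't worry if the count has barely moved yet, as it usually takes off from about day three.

From then on, count every day or two and add fresh medium to keep them at around 0.5 to 1 million per mL, with IL-2 at roughly 30 to 100 U/mL. Split when they approach 2 million per mL or the medium turns yellow, and give them extra room before the weekend. Pipette gently to break up the clumps before counting, or you'll underestimate them. Tenfold expansion or more by day seven to ten is a reasonable expectation.

At harvest, pipette well to release the cells and, if the beads are magnetic, pull them out on a magnet before lysis. Wash once in PBS and pellet. A million cells contain about 6 µg of DNA, of which you'll recover somewhat less, and a typical mini spin column takes up to five million cells. If you have enough early, freeze dry pellets of that size at minus 80°C and do the prep when it suits you.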